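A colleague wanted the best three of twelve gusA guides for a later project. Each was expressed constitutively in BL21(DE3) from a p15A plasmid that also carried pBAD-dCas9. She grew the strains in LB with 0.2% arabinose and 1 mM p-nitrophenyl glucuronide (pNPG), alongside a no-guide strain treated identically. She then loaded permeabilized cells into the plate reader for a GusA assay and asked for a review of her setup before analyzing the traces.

The change that matters most is to repeat the growth with no arabinose. At 0.2%, this sugar can hold GusA low despite the pNPG, probably through catabolite repression. Her matched control is sensible, but it is suppressed too, and dividing by it cannot recover the range needed to pick three winners from twelve.

She probably does not need the sugar anyway. In this arrangement, basal pBAD expression can supply enough dCas9 for a good guide to cut activity about 100-fold.

She should pilot a few promising guides and the no-guide strain, diluting overnights 1:50 into selective LB with 1 mM pNPG and no added sugar. A second no-guide culture should lack pNPG. After three hours at 37°C, she should wash, record OD600, permeabilize, and compare linear reaction rates per unit of cell density.

If pNPG lifts the control roughly 100-fold and good guides undo most of that rise, all twelve can be screened uninduced. Should every guide prove weak, she can titrate arabinose from very low levels, keeping only doses that leave control activity intact.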